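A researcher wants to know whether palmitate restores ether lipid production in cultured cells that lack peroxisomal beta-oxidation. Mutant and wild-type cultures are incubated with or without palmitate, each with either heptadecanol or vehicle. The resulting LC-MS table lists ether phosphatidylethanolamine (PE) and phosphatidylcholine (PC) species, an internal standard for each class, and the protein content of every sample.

**Why not total the labeled species?**

Palmitate can restore mutant ether PE almost fully while leaving its ether PC unchanged and markedly lowering wild-type ether PC. Totals dilute the recovery and lower the reference.

**What should be calculated?**

For PE(O-39:7) and PC(O-37:4) separately, calculate (marker area / class standard area) × standard amount / mg protein, then subtract the matching value without heptadecanol.

**What establishes rescue?**

The mutant's own PE marker must rise. Compare its level with untreated and supplemented wild type, keeping PC secondary. Evidence beyond HeLa is lacking, so inspect both classes.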